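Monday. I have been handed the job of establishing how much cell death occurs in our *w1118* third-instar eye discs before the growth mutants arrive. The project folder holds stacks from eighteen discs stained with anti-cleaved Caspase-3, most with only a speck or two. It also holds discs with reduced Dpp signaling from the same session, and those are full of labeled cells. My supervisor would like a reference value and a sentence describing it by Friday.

Ordinarily I would count the specks and call death low, but Caspase-3 can miss normal apoptosis while showing induced death clearly. The Dpp discs tell me only that the staining worked. Extra discs would share any bias.

So I need anti-cleaved Dcp-1 (Cell Signaling, Asp216), starting at 1:200. Both antibodies are from rabbit, so I will run them on separate sibling discs, with phalloidin to show the furrow. Dying progenitors may form a band just anterior to it. Support for that is thin, and some labs see almost nothing, so I must look in our own stock.

I will outline the anterior eye field on maximum projections and divide Dcp-1-positive pixels by all pixels there, holding confocal settings and threshold fixed. If there is signal, knocking down *reaper*, *hid* and *grim* together with *optix*-GAL4 should nearly erase it.

Friday's sentence will give marker, location and index. Should both stains be nearly empty, I will say that we detected little with either under our conditions, which leaves open whether cells are dying.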